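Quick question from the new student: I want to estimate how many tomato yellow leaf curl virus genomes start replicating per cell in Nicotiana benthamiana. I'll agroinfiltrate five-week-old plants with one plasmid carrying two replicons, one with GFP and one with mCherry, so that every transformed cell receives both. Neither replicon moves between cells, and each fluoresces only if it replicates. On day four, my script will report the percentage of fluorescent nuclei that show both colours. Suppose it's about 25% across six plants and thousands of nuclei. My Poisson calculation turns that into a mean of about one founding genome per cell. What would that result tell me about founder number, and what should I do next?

Start with what the calculation assumes. If each colour contributes an average of half a founder, independently, about 39% of cells get green, 39% get red and 15% get both. That makes the double-coloured cells about a quarter of the fluorescent ones, so your arithmetic holds. The mean of one includes cells where nothing started, and among fluorescent cells it would be about 1.6.

Several worries are already covered by the design. Separate delivery could make single-coloured cells common, but your plasmid carries both replicons. Spread from neighbours could add double-coloured cells, but neither replicon moves. Unreplicated DNA does not fluoresce, and with thousands of nuclei from six plants, counting noise is small.

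The assumption left untested is that the two colours succeed equally often. Equal delivery does not guarantee this, because position in the plasmid or the reporter sequence could affect how readily each replicon is released and copied. Imagine that green averages five founders per cell and red only 0.3. Nearly every cell is then green, and about a quarter are also red. Your script again reports about 25%, although there are more than five founders per cell. A red signal that often fell below the detection threshold could do much the same.

Fortunately, your images can separate these cases. With equal colours, green-only and red-only nuclei should each make up about 37.5% of the total, whereas in the lopsided example red-only nuclei almost vanish. The double-coloured percentage alone hides that difference.

The 25% fits about one founder per cell, but does not yet establish it, because unequal colours could conceal a much larger number. Next, have the script count green-only, red-only and double-coloured nuclei separately for each plant, using the same images. Report about one detectable founder per cell only if the single-colour classes are roughly equal. Imbalance is just a risk at present, but I would not trust the estimate without those counts.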